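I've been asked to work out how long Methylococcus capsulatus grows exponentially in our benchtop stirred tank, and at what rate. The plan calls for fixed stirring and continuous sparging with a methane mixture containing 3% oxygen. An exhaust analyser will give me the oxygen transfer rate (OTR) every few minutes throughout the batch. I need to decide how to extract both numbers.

That 3% oxygen is what catches my attention. In intermittently sealed shake flasks on similarly lean gas, this organism's OTR starts slowing roughly six to nine hours before its plateau. If my tank does likewise, fitting the entire ascent will give me too long an exponential phase and too small a rate.

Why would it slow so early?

The cause hasn't been established. Falling headspace oxygen in the flasks reduces the driving force for transfer, which might explain it. Alternatively, the cells may respire progressively more slowly as dissolved oxygen drops. Whether continuously vented vessels show the effect is open, so I have to inspect my own curve.

I'll mark where ln(OTR) stops being linear in time and, separately, where OTR flattens. Before calling the plateau oxygen-limited, I'll compare it with the tank's own kLa times oxygen saturation under our mixture, and check that methane transfer has room to spare.

If my marks coincide, I'll make no allowance. If they're apart, the earlier one ends exponential growth, and I'll fit only the straight rise before it.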